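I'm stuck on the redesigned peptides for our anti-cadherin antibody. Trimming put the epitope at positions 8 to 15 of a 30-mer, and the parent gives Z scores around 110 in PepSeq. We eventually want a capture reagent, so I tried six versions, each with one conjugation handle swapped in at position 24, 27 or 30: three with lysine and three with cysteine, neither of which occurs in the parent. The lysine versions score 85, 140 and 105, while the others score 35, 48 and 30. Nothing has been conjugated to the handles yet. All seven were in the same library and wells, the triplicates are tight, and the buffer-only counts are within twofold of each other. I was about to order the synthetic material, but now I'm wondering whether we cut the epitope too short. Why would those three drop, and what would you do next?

The drop most likely comes from cysteine itself, and I don't think you cut the epitope too short. In PepSeq, introducing a lone cysteine tends to lower enrichment even far outside the epitope. That fits your pattern: lysine is tolerated at all three positions, while cysteine lowers the signal by a similar amount wherever it sits. A missed contact should depend on position and would usually be disturbed by lysine too. Scores of 30 to 48 also still represent clear binding, and Z is not a measure of affinity.

The free thiol may form disulfides that leave less accessible peptide, but the mechanism is unproven. Similar buffer-only counts argue against underrepresentation, but they measure the DNA tag and say little about the state of the peptide. For a quick check, see whether cysteine variants of unrelated epitopes in the library also score low.

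I would go ahead and order a lysine version, with the unmodified parent as a reference. Position 27 is a reasonable choice, although I wouldn't treat 140 versus 105 as a real affinity advantage, since flanking changes readily move Z that much in either direction. For streptavidin capture, have biotin installed on that lysine through a short PEG spacer during synthesis. A few milligrams at 95% purity is ample. If you plan to couple to NHS-activated resin instead, acetylate the N-terminus so that lysine is the only free amine.

Before scaling up, titrate the antibody against the immobilised peptide, including a no-peptide control, and check that soluble parent competes. Adding the 8 to 15 peptide as another competitor tests your boundary directly. If it competes much less well than the parent, extend it by two or three residues on each side.

If you need thiol coupling, cysteine at position 30 is still worth trying, because conjugation consumes the free thiol and the PepSeq penalty may not carry over. Reduce it, remove the reductant, couple promptly to maleimide at pH 6.5 to 7.5, and judge the finished conjugate. An azide handle is a good fallback if either chemistry gives trouble.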